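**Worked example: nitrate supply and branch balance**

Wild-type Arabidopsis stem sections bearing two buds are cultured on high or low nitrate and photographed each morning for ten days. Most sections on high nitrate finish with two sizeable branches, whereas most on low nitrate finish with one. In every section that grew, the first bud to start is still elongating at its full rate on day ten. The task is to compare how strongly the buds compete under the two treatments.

Data like these arise because buds on a shared stem inhibit one another. Strong inhibition leaves one bud short, while weak inhibition allows both to extend. A balanced pair can also form when a dominant branch stops and its neighbour then makes up the distance, in which case final lengths understate competition. Here, however, every leader was still growing at full speed at harvest. Any second branch therefore grew alongside an active rival, and the ordinary endpoint analysis applies.

Select the sections in which at least one bud exceeded about 2.5 mm per day, and state their percentage for each treatment. For each selected section, divide the longer bud's day-ten length by the total for both buds. This relative growth index equals 0.5 for a perfect tie and approaches 1 under complete dominance. Compare the treatments with each section as one replicate, listing the longest bud's lag and peak growth rate separately.

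A lower index on high nitrate can be read as weaker competition between the buds.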